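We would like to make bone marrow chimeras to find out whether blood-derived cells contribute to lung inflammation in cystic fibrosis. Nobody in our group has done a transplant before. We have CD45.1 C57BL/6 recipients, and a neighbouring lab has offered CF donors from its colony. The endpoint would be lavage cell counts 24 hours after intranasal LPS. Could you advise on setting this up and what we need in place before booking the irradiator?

First get the donors' full strain name. Avoid gut-corrected Tg(FABP-hCFTR) mice, because their macrophages express human CFTR, which could mask a marrow effect. Use transgene-free knockout or F508del donors, and check cultured marrow macrophages by RT-PCR for both mouse and human CFTR (F508del retains its mouse transcript).

Confirm that the donors are CD45.2 and fully backcrossed to C57BL/6, because mixed backgrounds risk rejection or graft-versus-host disease. Before booking, you also need animal approval with humane endpoints, donor health clearance, irradiator training, sterile housing and someone reliable at intravenous injections.

Compare CF with wild-type littermate marrow, starting with roughly ten recipients per group, several donors per genotype and some saline controls. This tests whether CF marrow is sufficient. Testing rescue requires CF recipients, which are more fragile, so leave that until later.

For 8 to 12 week old recipients, two doses of 5 to 5.5 Gy, three to four hours apart, are typical, but use your machine's validated dose. Inject five million marrow cells within 24 hours. Provide wet food, agree antibiotics with your vet, and weigh daily for two to three weeks.

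Check blood at eight weeks for over 90% donor myeloid cells, and challenge at twelve, starting around 10 micrograms of LPS. Stain lavage for CD45.1 and CD45.2 too, since alveolar macrophages are replaced slowly. Busulfan conditioning is an alternative if you want to largely preserve those resident cells.

Transplant four or five mice with wild-type marrow first, with an experienced colleague present, because a missed injection after this dose is fatal.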